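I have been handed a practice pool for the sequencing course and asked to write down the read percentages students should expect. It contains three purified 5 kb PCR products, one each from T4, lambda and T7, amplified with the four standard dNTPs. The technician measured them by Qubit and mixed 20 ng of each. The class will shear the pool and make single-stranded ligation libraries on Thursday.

Seeing T4 beside Qubit makes me pause. DNA from wild-type T4 particles has glucosylated hydroxymethylcytosine, and the dye seems to report only about a third of it. Ligation brings it through reasonably well, so it can take around two to three and a half times its planned share. Its heavy losses come with multiple displacement amplification.

But what is actually in this tube? These are PCR products made with standard nucleotides. Copying preserves the T4 sequence without its modifications, and leftover template is negligible. The dye should respond to all three products in much the same way, so I can use the technician's masses as they stand.

Each expected share is therefore 20/60, or about 33%. Tripling the T4 entry would predict 60% and give the class a wrong answer key.

I will have the students map against the three amplicons, divide each count by the total mapped reads and compare the result with one third. I will also tell them to expect some scatter from pipetting and library preparation. The pool can go ahead unchanged.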